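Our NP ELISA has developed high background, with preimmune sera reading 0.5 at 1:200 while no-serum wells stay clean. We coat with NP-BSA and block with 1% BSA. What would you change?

My best bet is that the sera are binding the BSA or something contaminating it. Clean no-serum wells largely clear the secondary and substrate, and BSA is in both your coat and block. Since the problem developed over time, suspect a new lot or an old bottle of buffer first. Make fresh buffers, try 1% casein in PBS as the block, and dilute sera in that blocker with 0.05% Tween-20.

One plate should locate the problem. Run preimmune and known positive sera on NP-BSA, unconjugated BSA and uncoated wells, comparing your current block with casein.

- If the signal follows BSA, switch to a fresh IgG-free, protease-free lot and preincubate sera for 30 minutes in diluent containing 1% BSA to absorb that reactivity. Coating with NP-OVA also works, provided OVA isn't your immunizing carrier.
- If even uncoated wells are high with both blockers, immunoglobulin is sticking nonspecifically. Block for two hours, wash five times with PBS-Tween using 30-second soaks, and spin sera at 10,000 g for 10 minutes. Try an untouched aliquot too, since repeated thawing creates sticky aggregates.
- If only NP-BSA wells are high, you are probably seeing natural, low-affinity antibody, mostly IgM. Use an Fc-specific IgG secondary, because anti-IgG (H+L) also detects IgM through its light chains. Coat at 1 to 2 µg/mL, and check whether a new conjugate lot has a higher NP ratio. Lowering that ratio helps, but also favors high-affinity antibody, so keep it constant across the study.

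Include serum from an unrelated naive mouse, in case your preimmune stock has picked up immune serum. Aim for a preimmune OD around 0.1 or below with the positive signal preserved.

If some background remains, start your dilutions at 1:1,000, which established NP IgG responses usually tolerate easily. Subtract each sample's carrier-only reading and set endpoint titers against the preimmune mean plus three standard deviations.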